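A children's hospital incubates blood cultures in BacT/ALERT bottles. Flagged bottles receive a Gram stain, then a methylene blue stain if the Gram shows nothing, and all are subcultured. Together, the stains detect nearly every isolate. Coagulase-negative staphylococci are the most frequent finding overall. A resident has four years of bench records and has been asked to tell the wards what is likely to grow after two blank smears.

**Question 1. Can the resident simply name the most frequent isolate, given how well the stains perform?**

No. A group's contribution to the misses is its prevalence multiplied by its chance of escaping both stains. A group that is one tenth as common but escapes thirty times as often supplies three times as many misses. Excellent overall sensitivity conceals this, because it mostly reflects abundant, easily seen organisms. The resident needs a separate miss rate for each group at each stain.

**Question 2. How should the records be analysed?**

First, remove quality control bottles and match each culture's original Gram reading to its methylene blue reading and identification. Avoid Gram results amended after the second stain.

Next, tally for each group the isolates seen on Gram (G), seen only after methylene blue (W), and seen on neither (M), listing Candida albicans separately from other yeasts.

Then compute the rescue rate, W/(W+M), the double-miss rate, M/(G+W+M), and the share of misses, M/ΣM. The shares answer the wards' question. For a unit with its own organism mix, such as oncology, multiply its prevalences by the double-miss rates and divide each product by their sum.

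Finally, verify that rescued, missed and no-growth cultures account for every initially negative smear. Put confidence intervals on the shares, and pool more years if no clear leader emerges.

**Question 3. What can be said before the counts are ready?**

Two blank smears do not rule out candidemia, and staff should look for yeasts on subculture. With adult BACTEC bottles stained by Gram and Wayson, the working expectation is that yeasts, mainly C. albicans, make up roughly half of what both stains miss. That estimate has limited support, and here the patients, bottles and second stain all differ. Yeasts are a sensible first suspect, but only the hospital's own tally can establish their share.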